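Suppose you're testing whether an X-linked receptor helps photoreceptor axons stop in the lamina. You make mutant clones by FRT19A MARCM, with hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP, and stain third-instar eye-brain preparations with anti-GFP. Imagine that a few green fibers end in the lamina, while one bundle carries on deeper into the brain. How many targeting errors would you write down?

You can't write down any yet. In these animals Bolwig's nerve, the larva's own optic nerve, stains green even with Gal80 present, and it normally passes the lamina. A green bundle alone therefore shows neither a clone nor a general breakdown of repression.

So widen your view to include disc, stalk and lobe. Does the bundle come from the mouth hook side and cross the disc without any cell bodies there? Then it's the nerve. Cross it off, keep the sample, and score only axons you can follow to green cell bodies in the disc.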